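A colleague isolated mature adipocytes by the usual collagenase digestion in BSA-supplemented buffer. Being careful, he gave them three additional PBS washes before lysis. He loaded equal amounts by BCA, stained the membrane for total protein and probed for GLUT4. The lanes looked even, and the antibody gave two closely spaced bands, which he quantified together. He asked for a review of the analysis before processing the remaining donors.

Remove BSA from the digestion buffer, and from every later solution, before preparing another donor. The additional washes were a reasonable idea, but albumin can persist through them in amounts that matter for such protein-poor cells.

That puts both halves of his ratio in doubt. GLUT4 runs at about 54 kDa, and the upper band may be antibody sticking to albumin at 60–65 kDa. Meanwhile, albumin contributes to the BCA reading and the stain, so even-looking lanes can contain unequal amounts of cellular material. Quantifying only the lower band would leave that second error in place.

He should divide the next biopsy, isolate one portion as before and the other entirely without BSA, and run them side by side. He should look for a heavy stained band near 60 kDa and probe with an anti-BSA antibody. Any supposed GLUT4 band that comes and goes with albumin should be excluded. He should also compare cell recovery, because the expectation that it stays the same has little evidence behind it.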